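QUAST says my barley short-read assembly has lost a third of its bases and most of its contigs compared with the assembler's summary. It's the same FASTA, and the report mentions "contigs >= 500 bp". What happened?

Nothing has been lost. By default, QUAST leaves contigs shorter than 500 bp out of most of its statistics, whereas your assembler's summary evidently counts shorter ones too. Your FASTA is unchanged. Barley has a genome of roughly 5 Gb, over 80% of it repetitive, so short reads produce huge numbers of tiny contigs. These can easily make up most of the contig count and a third of the bases.

To confirm this and get comparable numbers:

1. Look in report.txt for the rows "# contigs (>= 0 bp)" and "Total length (>= 0 bp)". These include everything and should match the assembler's summary. The plain "# contigs" and "Total length" rows use the cutoff.
2. If you want all the statistics on the full set, rerun QUAST with `--min-contig 0`. Running `seqkit stats -a assembly.fasta` is a quicker way to get the count, total length and N50.
3. If a small difference remains, check whether the assembler applied its own cutoff, or summarised scaffolds rather than contigs.

Expect N50 to fall when the short contigs are included. That reflects the calculation, so use the same cutoff whenever you compare assemblies. Adding `--est-ref-size 5000000000` gives you NG50, which is measured against genome size, although it will be undefined if the counted contigs cover less than half the genome. NG50 and N50 will both be modest for a short-read barley assembly.

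For a paper, the 500 bp cutoff is fine as long as you state it and give the unfiltered total alongside. For annotation, a filtered copy is easier to handle, and `seqkit seq -m 500 assembly.fasta > assembly.min500.fasta` will make one. Running BUSCO with the Poales set on both versions will show whether filtering costs you conserved genes. Keep the original for searching for particular genes, since short contigs can hold exons, and for read mapping, where removing repeat fragments can push their reads onto the wrong loci.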